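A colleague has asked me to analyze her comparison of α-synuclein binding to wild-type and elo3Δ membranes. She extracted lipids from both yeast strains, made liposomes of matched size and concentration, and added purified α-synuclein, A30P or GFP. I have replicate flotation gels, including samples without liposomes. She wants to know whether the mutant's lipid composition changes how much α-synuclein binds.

In living yeast, disturbed sphingolipid synthesis can drive even inert membrane-anchored GFP into puncta and make it toxic, so claims about α-synuclein need that control. Here I have purified protein on liposomes. There is no trafficking to fail and no growth to impair, so anchored GFP is unnecessary.

I'll divide floated signal by total signal, subtract the fraction floating without liposomes, and compare the two lipid sources across replicates. A30P and GFP serve as weak-binding and nonbinding references. I can read a reproducible difference as a change in binding.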